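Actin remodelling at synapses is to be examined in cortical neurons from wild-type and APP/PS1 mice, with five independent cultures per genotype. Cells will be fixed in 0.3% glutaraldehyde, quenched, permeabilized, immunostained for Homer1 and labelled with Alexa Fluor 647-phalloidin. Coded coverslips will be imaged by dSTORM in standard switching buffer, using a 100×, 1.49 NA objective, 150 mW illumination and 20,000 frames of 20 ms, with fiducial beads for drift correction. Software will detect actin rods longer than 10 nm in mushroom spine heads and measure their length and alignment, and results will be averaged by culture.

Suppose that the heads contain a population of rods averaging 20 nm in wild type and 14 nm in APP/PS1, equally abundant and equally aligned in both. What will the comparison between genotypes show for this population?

The question is whether dSTORM can resolve objects this small. Alexa Fluor 647 typically gives a resolution of roughly 20–30 nm in cells, enough to measure an isolated 100 nm rod. These rods, however, are no longer than the blur itself, and each contains only about five to seven actin subunits, not all labelled. Repeated blinks from one fluorophore can form a cluster of similar size, and neighbouring filaments overlap in the crowded spine head. Averaging five cultures cannot turn such clusters into true lengths or orientations. The comparison will probably show similar, largely artefactual values in both genotypes and miss the real 6 nm shortening, which calls for electron tomography.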